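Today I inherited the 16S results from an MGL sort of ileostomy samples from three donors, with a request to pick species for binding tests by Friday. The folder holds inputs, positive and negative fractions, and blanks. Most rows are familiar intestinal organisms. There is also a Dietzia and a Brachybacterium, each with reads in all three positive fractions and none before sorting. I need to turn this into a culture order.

My first instinct is to delete both as contamination. But that guesses at their origin, and I was asked what binds. The lectin could have concentrated either a rare resident or an intact intruder. With no input abundance, I cannot score them, so I will list them beside the ranking. Provided they are not similarly abundant in blanks or cell-matched negatives, I will order both and check pure cultures for staining that GalNAc and EGTA each block. If they pass, I will report binders seen only after sorting, with their source unresolved.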